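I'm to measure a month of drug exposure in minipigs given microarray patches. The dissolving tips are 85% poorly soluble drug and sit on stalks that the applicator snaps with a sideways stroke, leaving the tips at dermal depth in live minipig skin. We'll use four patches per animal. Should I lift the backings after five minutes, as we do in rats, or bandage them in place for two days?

Most people would ask about penetrating thick skin, but these tips reach the dermis in this species. What catches my eye is a time limit carried over from rodents. Stop a slow process on a fast one's schedule and it seems never to occur, much as some bone ceramics seem harmless to red cells at an hour but rupture them over a day.

With ordinary high-load patches, that matters greatly. Their tips must take up water to come free, which can take days in living minipigs. Early removal then leaves almost no depot, and wear time has to be established in the live species.

For that to happen, though, the tips must still be attached when the backing comes off. Mine are broken off during application. However slowly they dissolve afterward, they'll do it in the skin, and two days of bandaging would only hold empty stalks against the animal. I'll lift the backings at five minutes, as usual.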